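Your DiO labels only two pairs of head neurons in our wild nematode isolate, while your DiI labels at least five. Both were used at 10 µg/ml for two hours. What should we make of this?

This may well be a real difference in dye preference. The two dyes label the same six amphid pairs in C. elegans, but in Pristionchus pacificus DiI fills five pairs and DiO only two, probably ADL and ASJ. Your isolate could be similar, though that wouldn't identify its species.

The other main possibility is weak staining. DiO dissolves less readily and tends to aggregate in buffer, so equal nominal concentrations need not give equal doses. It also competes with green autofluorescence, and faint cells are easily missed.

The quickest test is to stain N2 and your isolate side by side with each dye, using matched stages and the same working solutions. First inspect the DiO stock for crystals, and warm and sonicate it or make it fresh at 2 mg/ml in DMF. Dilute it just before use, rock the well-washed worms in the dark, and let them crawl on a seeded plate for an hour afterward to clear the gut. Image DiO with 488 nm excitation and roughly 500 to 550 nm collection.

If DiO is poor in N2 too, the problem is the dye preparation or the optics. Extra cells appearing with a longer exposure mean that they fill, but faintly. If N2 looks good and your isolate still shows two pairs, try 20 to 40 µg/ml for three to four hours, or an overnight soak.

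Should the same two pairs remain bright and the others blank, treat that as real selectivity under these conditions. Co-stain and image the channels sequentially to see whether they are a subset of the DiI cells. Trace dendrites and axons before naming any, since even a familiar DiI pattern can contain different neurons. Start with ADL, whose axon should bypass the amphid commissure and branch at the nerve ring. The DiO pattern could be a handy landmark, although it says little about function.

If you only need an anatomical counterstain, carry on with DiI, or try far-red DiD if the red channel is taken, checking that it fills the same cells.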